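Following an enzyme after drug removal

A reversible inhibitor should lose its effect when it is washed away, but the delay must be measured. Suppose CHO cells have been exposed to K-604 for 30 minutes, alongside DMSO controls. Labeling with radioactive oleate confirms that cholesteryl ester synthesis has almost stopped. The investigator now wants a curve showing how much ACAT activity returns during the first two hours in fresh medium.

The customary approach is to repeat the oleate pulse after washing, which confounds enzyme recovery with substrate supply. Cholesterol builds up beside ACAT soon after inhibition begins, and its subsequent esterification carries the signal well above control. Total cellular cholesterol may reveal nothing of this.

Recovery should instead be measured with cholesterol held in excess. At each harvest, lyse identically washed drug and DMSO wells in 75 µL of buffer containing 2.5% CHAPS and 1 M KCl. Transfer 10 µL to 100 µL of mixed micelles (9.3 mM taurocholate, 11.1 mM phosphatidylcholine, 1.8 mM cholesterol). Following five minutes on ice, react with about 10 nmol albumin-complexed labeled oleoyl-CoA for ten minutes at 37°C. Extract the lipids and count the TLC-purified cholesteryl ester.

Within the assay's linear range, percentage activity is 100 × treated ÷ time-matched control, using blank-subtracted counts per milligram of protein. The detergent and dilution do not abolish earlier inhibition by K-604, as a dose series harvested without washing should confirm. Any other inhibitor needs its own check.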